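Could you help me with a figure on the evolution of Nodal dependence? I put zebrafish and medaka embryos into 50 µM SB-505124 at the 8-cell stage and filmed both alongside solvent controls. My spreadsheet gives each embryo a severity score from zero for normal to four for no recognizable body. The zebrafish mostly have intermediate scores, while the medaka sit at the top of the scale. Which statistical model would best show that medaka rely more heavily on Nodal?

Scores like these can arise when embryos that have fallen apart are ranked as extreme patterning failures. Zebrafish dosed during cleavage resemble Nodal mutants, whereas medaka dosed before the blastula stage reportedly disintegrate. Nobody knows why, so no model can turn those losses into evidence of greater Nodal dependence.

Start by rewatching every embryo scored four and moving those that disintegrated into a separate survival column.

Next, repeat the medaka arm. Grow the eggs untreated at 28 °C to stages 10–11, roughly 6–8 hours after fertilization, checking each by eye. Add only 7.5 µM SB-505124 before gastrulation and keep it present while filming to about 45 hours, with solvent controls. Expect intact bodies showing somite loss, severe neural defects and, commonly, cyclopia. Support for this condition is narrow, so try neighboring stages and doses in your strain.

Build the figure around the proportion of intact embryos showing each defect, with survival displayed beside it. Because the exposures differ, this supports comparing the kinds of defects but cannot rank the species by dependence.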